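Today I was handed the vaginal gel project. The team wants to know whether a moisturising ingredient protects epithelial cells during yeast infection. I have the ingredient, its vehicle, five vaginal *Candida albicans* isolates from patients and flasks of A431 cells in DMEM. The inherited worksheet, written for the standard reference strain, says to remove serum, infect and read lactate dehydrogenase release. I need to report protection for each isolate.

I can't measure protection unless the vehicle wells show damage. In serum-free DMEM, these isolates will probably make few hyphae and may injure nothing, although the reference would work.

I'll therefore use serum-free, phenol red-free RPMI-1640 for both cells and inoculum, giving one yeast per 100 cells for 24 hours. Even then, I expect only about a tenth to a third of the reference's damage. These conditions aren't established for ingredient testing, so I'll first check each isolate for hyphae and repeatable release above uninfected wells. Then I'll compare ingredient with vehicle.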